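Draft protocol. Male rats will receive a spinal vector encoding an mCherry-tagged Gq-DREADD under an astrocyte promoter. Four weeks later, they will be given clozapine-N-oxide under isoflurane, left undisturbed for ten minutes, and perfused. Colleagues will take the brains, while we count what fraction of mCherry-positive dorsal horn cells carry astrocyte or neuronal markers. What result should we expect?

Comments. Too little time for expression is the usual concern, but four weeks is ordinarily ample.

More striking is that cells are stimulated with their normal accompanying input removed, which can conceal any response requiring both. Touch and movement during the first minutes of astrocyte activation appear to make nociceptive synapses strengthen where they would otherwise weaken. Anesthetized dosing can thus erase hypersensitivity measured after waking.

That can mislead only if the readout depends on the response. These synapses may well weaken, but which cells contain mCherry is settled during the preceding weeks. Expect mainly astrocytes, given the promoter, with any neuronal leak equally visible under either dosing method. Proceed as drafted.

1. Dose under isoflurane and perfuse at ten minutes.
2. Stain lumbar sections for astrocyte and neuronal markers.
3. Report each marker's share of tagged cells per rat.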